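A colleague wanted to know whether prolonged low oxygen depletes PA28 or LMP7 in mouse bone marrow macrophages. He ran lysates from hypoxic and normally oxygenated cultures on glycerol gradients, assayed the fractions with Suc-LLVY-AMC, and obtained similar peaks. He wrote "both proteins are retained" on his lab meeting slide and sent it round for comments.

That conclusion needs PA28 and LMP7 blots from each culture. Gradient activity can survive removal of PA28α/β almost untouched. It is no safer as evidence for LMP7, whose replacement by β5 has been linked to weaker, similar and stronger cleavage, a conflict that remains unexplained. Because other groups' findings vary and may not carry over, he should also fractionate wild-type, PA28-null and LMP7-null macrophages to learn how his own assay responds. Until he has the blots, the slide should say only that peak activity was similar.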